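Along the veins of an Arabidopsis leaf runs a bleached border, produced by a silencing RNA spreading outward. Geneticists look for its disappearance to find movement mutants. But real mutants can keep the border, probably because the RNA also rides the sap and uses less affected channels. A screen can overlook broken machinery whenever its cargo has another way to travel.

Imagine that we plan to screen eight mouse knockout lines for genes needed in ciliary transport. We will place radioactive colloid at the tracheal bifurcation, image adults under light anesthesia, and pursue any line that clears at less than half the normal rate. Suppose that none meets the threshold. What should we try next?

Before choosing new genes, notice that we too are scoring movement without identifying its carrier. Our tracer is the RNA, our cilia are the affected channels, and our sap is the air leaving the lungs. Breathing can give a mouse with motionless cilia about 80% of normal clearance, so we might discard our strongest mutant.

Botanists can move the RNA's source to avoid the bypass. We have to stop ours, since airflow passes over the same surface, and its contribution changes too much with ciliary function to subtract. Retest the lines immediately after euthanasia, lying horizontal at 37°C, with about 150 nL of tracer, and compare five-minute slopes. Experience elsewhere is mixed, so validate the screen first: normal mice should clear at nearly their live rate, and a known immotile line should barely clear at all.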